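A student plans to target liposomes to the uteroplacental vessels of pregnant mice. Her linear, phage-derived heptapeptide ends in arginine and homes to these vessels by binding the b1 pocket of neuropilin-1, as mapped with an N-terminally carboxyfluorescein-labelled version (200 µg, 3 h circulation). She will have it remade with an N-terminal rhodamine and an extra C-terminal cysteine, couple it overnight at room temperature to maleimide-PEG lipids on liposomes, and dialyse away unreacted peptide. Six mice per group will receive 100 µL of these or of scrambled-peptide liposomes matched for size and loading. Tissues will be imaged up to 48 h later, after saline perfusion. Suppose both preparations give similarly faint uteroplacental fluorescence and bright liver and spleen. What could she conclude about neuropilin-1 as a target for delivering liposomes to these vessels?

The interpretation depends on whether the liposomes carry the same binding motif that was mapped. The b1 pocket of neuropilin-1 recognises a C-terminal arginine, gripping both its guanidinium side chain and its free terminal carboxylate. The original carboxyfluorescein label was on the N-terminus and left this motif intact. Adding a C-terminal cysteine converts that carboxylate into a peptide bond, and coupling then places PEG on the very end that must enter the pocket. Even simple amidation of such peptides largely abolishes binding, so the loss here should be severe. Multivalent display is unlikely to rescue it, and proteolysis after the arginine would release the active peptide from the liposome. Changing the N-terminal dye is minor by comparison.

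Rapid clearance could also limit delivery, since peptide-coated liposomes may be removed before they bind. However, bright liver and spleen are usual even for liposomes that target successfully. Clearance may contribute, but it cannot be judged as the limiting factor with a ligand that is probably inactive. The scrambled comparison is effectively between two non-binding preparations, so similar faint uteroplacental signals are expected whether or not the receptor is useful.

She could therefore conclude essentially nothing about neuropilin-1 as a delivery target, only that this construct failed to home. The peptide should be remade with the cysteine and rhodamine on the N-terminal side, ideally with a short spacer, leaving the arginine as a free C-terminal acid. The scrambled control should be coupled the same way and should not end in arginine or lysine. Before using more mice, she should confirm that the finished liposomes bind recombinant b1b2 domain or neuropilin-1-expressing cells, and that free original peptide competes. Only a failure of those validated liposomes in vivo would begin to count against the target.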